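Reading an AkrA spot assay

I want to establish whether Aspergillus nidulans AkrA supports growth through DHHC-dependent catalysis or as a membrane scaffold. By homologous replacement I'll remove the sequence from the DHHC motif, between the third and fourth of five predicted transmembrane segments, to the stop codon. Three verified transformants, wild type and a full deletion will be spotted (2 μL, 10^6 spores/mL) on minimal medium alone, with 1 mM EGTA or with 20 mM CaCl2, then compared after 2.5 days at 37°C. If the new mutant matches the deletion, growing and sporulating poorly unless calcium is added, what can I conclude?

The difficulty lies in how much the replacement removes. Deleting from the DHHC motif to the stop codon eliminates the catalytic site, but also the fourth and fifth transmembrane segments and the entire C-terminal tail. Losing these could readily destroy a scaffold's binding surfaces or leave a misfolded, mislocalised or degraded protein. Both hypotheses therefore predict a deletion-like phenotype, and agreement among three transformants cannot separate them. Calcium rescue does not help, since it could bypass the loss of either function.

The result would show only that the removed region is needed for AkrA to support normal growth and sporulation when calcium is limited. It would not establish a requirement for catalysis.

The informative strain carries full-length AkrA with the motif's cysteine changed to serine or alanine at the native locus. Compare it with identically tagged wild-type AkrA on the same three media, confirming similar protein abundance and localisation. If this stable, correctly localised mutant matches the deletion, DHHC-dependent catalysis is strongly supported, especially if acyl-biotin exchange shows loss of autoacylation. If it grows normally despite losing activity, a non-catalytic role such as scaffolding is favoured.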